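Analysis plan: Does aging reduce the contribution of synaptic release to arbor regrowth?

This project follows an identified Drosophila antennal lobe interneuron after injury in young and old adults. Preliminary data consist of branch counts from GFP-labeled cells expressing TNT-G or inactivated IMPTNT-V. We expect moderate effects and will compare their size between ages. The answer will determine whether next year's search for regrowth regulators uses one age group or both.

**Rationale.** Subtracting IMPTNT-V counts from TNT-G counts at each age would assume that the inactivated construct does nothing. It can, however, affect branching slightly, and it may have residual activity. If its influence differed with age, we could mistake a moving control for a fading response. The published support is confined to one neuron type and leaves the cause open, so we will estimate this influence ourselves.

1. **Groups.** Both ages will include reporter-only, IMPTNT-V and TNT-G animals with a common driver, reporter, background and injury procedure. If resources tighten, we will sample fewer regions and retain every genotype.

2. **Scoring.** We will trace one individually labeled cell per animal. Dendritic and presynaptic branch points will be separate outcomes, because opposing responses could offset each other. We will also check whether fluorescence intensity accounts for count differences.

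3. **Contrasts.** Within each age and region, R, I and T will denote the reporter-only, inactivated and active means. We will present T − R as the overall effect, I − R as the control effect, and T − I as the increment from active toxin, each with a 95% confidence interval.

4. **Control assessment.** Before unblinding, we will specify the smallest shift that matters. IMPTNT-V will count as neutral only where the whole interval for I − R lies within that margin on either side of zero. Where I is intermediate, T − I will be flagged as a possible underestimate. Where I and T move equally, we will leave the mechanism unresolved.

5. **Age comparison.** The primary estimate will be T − R in old flies minus T − R in young flies, with its interval. We will calculate the same age difference for the other two contrasts to show how much the control contributes.

6. **Decision.** An age difference confined to T − I will not by itself justify searching at both ages. One supported by T − R will, although we will retest it with Kir2.1 before describing it as activity dependent, since the toxin could affect growth directly through vesicle trafficking.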